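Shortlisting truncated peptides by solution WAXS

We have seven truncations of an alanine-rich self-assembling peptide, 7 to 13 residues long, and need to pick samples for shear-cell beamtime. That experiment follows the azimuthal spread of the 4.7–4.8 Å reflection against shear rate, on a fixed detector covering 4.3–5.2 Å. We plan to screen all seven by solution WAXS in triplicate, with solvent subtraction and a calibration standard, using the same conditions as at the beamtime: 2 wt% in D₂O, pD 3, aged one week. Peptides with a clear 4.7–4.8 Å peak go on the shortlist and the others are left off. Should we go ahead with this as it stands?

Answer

The main thing to ask of a screen like this is whether it could reject a sample that would have worked at the beamline. Alanine-rich peptides offer one apparent route to that, because their small side chains let sheets pack tightly, and the strongest reflections can fall near 5.3 and 4.4 Å with little at 4.7 Å. A truncation could therefore be well assembled and still fail your test. That would matter if you were ranking β-sheet formation, but your experiment tracks the 4.7–4.8 Å reflection specifically, and an assembly lacking it gives you nothing to follow there.

Sensitivity is the next consideration. At 2 wt% you have about 20 mg/mL, a reasonable concentration for seeing the strand repeat if a good fraction is assembled. The peak sits near q = 1.32 Å⁻¹, on the smooth flank of the water maximum around 2 Å⁻¹, so a small subtraction error should tilt the baseline without creating or removing a distinct peak. Shear could concentrate a faint ring into arcs and make it several times brighter locally. However, measuring azimuthal spread against shear rate also needs usable signal at the poorly aligned end of the series, so a peptide that is marginal at rest is a weak candidate anyway.

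The shortest truncations might also assemble slowly or sit below their aggregation threshold, and could look different at another concentration, acidity or age. You have matched all of those, along with the D₂O, to the beamtime, so a negative describes the very sample you would be loading. A positive cannot promise alignment under flow, but finding that out is what the shear cell is for.

Yes, go ahead as it stands. The screen measures the same reflection in the same material as the final experiment, and the triplicates and calibration standard are adequate for that decision. I am confident it is a sound basis for choosing among the seven.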